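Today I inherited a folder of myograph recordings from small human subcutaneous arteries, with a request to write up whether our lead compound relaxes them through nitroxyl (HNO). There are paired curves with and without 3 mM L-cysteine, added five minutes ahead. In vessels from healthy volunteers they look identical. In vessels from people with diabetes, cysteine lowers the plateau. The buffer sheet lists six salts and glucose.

I see no chelator on that sheet and no known HNO donor in the folder. That matters because, in healthy rat mesenteric arteries, this same dose and timing of cysteine can fail against Angeli's salt until EDTA is included. I cannot assume human vessels behave alike, as the evidence is narrow, but I cannot trust the overlap either.

Do the diabetic vessels rescue it? No, cysteine can work in diseased arteries and fail in healthy ones in identical buffer. Their lower plateau does count as inhibition, just as a rightward shift would, and the missing EDTA does not cancel it. It points towards HNO without settling the matter, since cysteine can inhibit sulfide donors too.

I will label the healthy result inconclusive and state the buffer composition. Then I will request repeats with 26 µM EDTA throughout, testing our compound and Angeli's salt with and without cysteine in both groups. I need changes in pEC50 and maximum, with confidence intervals. I will believe a negative only where Angeli's salt is inhibited.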